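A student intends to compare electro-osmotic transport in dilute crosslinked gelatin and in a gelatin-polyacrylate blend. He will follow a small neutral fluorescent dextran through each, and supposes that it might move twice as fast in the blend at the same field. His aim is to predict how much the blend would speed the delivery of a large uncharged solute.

Question 1. Would a twofold gain for his tracer imply a twofold gain for the solute?

It would not. Going from 3 to 70 kDa roughly halves a dextran's apparent mobility in 2% gelatin, but multiplies it by about 1.5 in 1.5% gelatin with 0.5% polyacrylate. His supposed ratio of two could correspond to 2 × 1.5/0.5, or about six, for the large solute.

Question 2. Can he just triple his answer?

He cannot, because laboratories report differing results, and other sizes or recipes may behave differently. He needs to check small and solute-sized tracers in parallel in his own gels.

Question 3. How should he obtain the figure he needs?

He should check both tracers for charge, then run each in the delivery medium in at least three channels per gel. Front velocities over equal field-on and field-off periods give μ = (v_on − v_off)/E, where E is current times resistance divided by channel length. He should report μ_blend/μ_gelatin for each size and predict delivery from the solute-sized value.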